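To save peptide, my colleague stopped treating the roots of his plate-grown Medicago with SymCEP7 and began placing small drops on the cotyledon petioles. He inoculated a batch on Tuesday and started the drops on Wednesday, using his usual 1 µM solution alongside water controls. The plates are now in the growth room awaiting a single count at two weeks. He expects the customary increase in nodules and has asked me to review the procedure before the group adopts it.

Restart with 10 nM, and give the first drop no later than inoculation. His solution is a hundred times stronger than the top of the useful petiole range, which runs from 10 pM to 10 nM. Even 100 nM brings no detectable gain. With timely dosing at 1 µM, he should predict fewer and later nodules than with water. Roots probably need so much only because most of it never enters their vasculature.

His Wednesday start may also miss the root's brief responsive period. Support for that timing limit is slight, and he can check it by starting 10 nM on each of the two days.

Before the group switches, he should run water and a tenfold ladder from 1 pM to 1 µM on about 24 plants each, topping up 10 µl drops daily for five days. He should add an early count, compare every dose with water using two-sided tests, and repeat the run. Poor nodulation on his current plates would not show that petiole delivery had failed.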